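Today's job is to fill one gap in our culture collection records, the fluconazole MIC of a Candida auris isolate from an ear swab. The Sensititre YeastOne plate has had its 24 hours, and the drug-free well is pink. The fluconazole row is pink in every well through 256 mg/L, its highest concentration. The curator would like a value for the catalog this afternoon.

These colors arise when metabolizing yeast turn a blue indicator pink. With caspofungin, wild-type C. auris can do that across a whole row while inhibited, probably through the paradoxical effect of that drug, and I would then look for about 50% less growth than the control. My row contains fluconazole, though, so that exception doesn't apply. Color remains the right endpoint here, and reading by growth would risk making a resistant isolate look susceptible. There is no purple or blue well, so I'll give the curator a fluconazole MIC above 256 mg/L.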